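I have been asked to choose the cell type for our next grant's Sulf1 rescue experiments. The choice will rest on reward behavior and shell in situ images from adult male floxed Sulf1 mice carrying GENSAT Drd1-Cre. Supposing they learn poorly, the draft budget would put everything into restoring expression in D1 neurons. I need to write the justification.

The pairing of this driver with this allele matters: it takes Sulf1 mRNA below threshold in most shell D2 neurons as well as most D1 neurons, for reasons still unsettled. Poor learning therefore would not single out D1 cells as the place to rescue. Before committing the money, I will have both populations scored blind against Cre-negative and germline-null tissue stained in the same run. If both are down, I will remove the D1-only premise and budget for testing rescue in each population.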